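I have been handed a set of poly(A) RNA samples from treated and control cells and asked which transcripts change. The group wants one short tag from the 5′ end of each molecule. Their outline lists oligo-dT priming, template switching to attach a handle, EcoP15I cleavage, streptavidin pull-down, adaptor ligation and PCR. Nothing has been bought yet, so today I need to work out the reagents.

Most people would start by biotinylating just the switching oligo, since it marks the end we want. But that leaves the oligo-dT primer unmodified, and I could end up sequencing byproducts made from it. Perhaps reverse transcriptase copies the primer to its free 5′ end and then switches templates. Such a molecule would have both biotin and the handle, so it would pass for a tag.

I will therefore buy both oligos with 5′ biotin-TEG, and keep it on both primers during the roughly three cycles that make double-stranded cDNA.

Does that spoil the pull-down? Tail-end fragments will stick, but what matters is whether they survive every later step. My final PCR uses the ligated adaptor and the switching oligo's handle, so they should not grow exponentially. I must confirm that the handle is unique, because a shared one would undo this argument.

The explanation is unproven and the benefit has not been quantified. I will count primer-containing reads, in both orientations, in raw pilot data before committing the remaining samples.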